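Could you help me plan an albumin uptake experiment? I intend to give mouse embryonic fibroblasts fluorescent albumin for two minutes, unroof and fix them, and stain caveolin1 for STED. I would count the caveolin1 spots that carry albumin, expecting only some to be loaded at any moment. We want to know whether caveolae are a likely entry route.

Partial overlap cannot identify the route. In this preparation, EHBP1, which really occupies caveolae, overlaps about a fifth of them, but so, nearly, does an overexpressed dynamin2 mutant found mainly at clathrin sites.

Stain clathrin in a third color. Score several hundred caveolae across several cells, initially requiring 150 nm between their edges and clathrin. Compare them with same-sized, caveola-free patches equally far from clathrin. Without a clear excess, report no detectable association there and leave overlap near clathrin unresolved. With one, stain untagged albumin and correlate STED with platinum replica electron microscopy before pursuing caveolar entry.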